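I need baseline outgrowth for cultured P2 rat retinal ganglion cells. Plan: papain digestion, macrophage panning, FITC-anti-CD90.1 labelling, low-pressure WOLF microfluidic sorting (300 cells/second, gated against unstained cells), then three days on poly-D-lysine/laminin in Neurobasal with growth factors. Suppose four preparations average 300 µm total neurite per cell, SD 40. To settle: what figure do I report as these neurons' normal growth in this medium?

Cell sorting was developed largely on blood cells, so I notice that it assumes round, separate cells that tolerate shear and carry a distinctive surface marker. Ganglion cells are more fragile, and conventional sorting at tens of psi can injure them. The WOLF, though, runs below roughly 2 psi without forming droplets. P2 cells have already lost their processes during dissociation and regrow readily, and trituration is probably harsher than this sorter. Injury would need to cut growth by about a fifth to exceed the uncertainty in my mean, which seems unlikely.

Does the marker assumption hold? Rat ganglion cells carry CD90.1 at this age, but they are rare, so some other retinal cells will accompany them. Because neurites are traced cell by cell, I can keep those out of the average by scoring identified ganglion cells, for example with RBPMS staining.

I would report about 300 µm total neurite per cell at three days, with an SD of 40 µm across four preparations and a 95% confidence interval of roughly 235 to 365 µm. That is a reasonable baseline for these neurons, stated with the isolation method, substrate and medium.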